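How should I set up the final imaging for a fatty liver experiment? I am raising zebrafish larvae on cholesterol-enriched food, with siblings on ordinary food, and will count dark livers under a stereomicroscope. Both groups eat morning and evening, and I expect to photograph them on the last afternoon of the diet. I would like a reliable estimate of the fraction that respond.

Move the imaging to about 48 hours after the last meal. Lipid droplets darken the liver by scattering light, and this darkening strengthens over two days without food. Imaging that afternoon could miss around a third of responders. A one-day fast is little better, and extra cholesterol will not make up the difference.

Feed 4% cholesterol by weight twice daily for about a week, beginning five or six days after fertilization. Two hours after the final meal, transfer both groups to clean water without food. Two days later, anesthetize and photograph them with constant lighting, exposure and white balance. Count dark livers, and divide each liver's mean gray value by that of neighboring muscle. Lower ratios mean darker livers.

Starvation can itself cause fatty liver, so check that the equally fasted controls stay clear, and confirm lipid in some larvae with Oil Red O. The timing rests on limited evidence, so follow a few individuals at 0, 24 and 48 hours. Call your outcome fasting-associated steatosis and give the fast's duration.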